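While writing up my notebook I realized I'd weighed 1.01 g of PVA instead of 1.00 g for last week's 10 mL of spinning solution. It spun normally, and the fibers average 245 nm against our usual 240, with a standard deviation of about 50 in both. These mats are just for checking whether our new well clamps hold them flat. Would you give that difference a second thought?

No, I wouldn't. You made a 10.1% solution instead of 10.0%, and a 5 nm shift is well within ordinary batch variation. Neither will affect whether the clamps hold the mats flat. Record 1.01 g in your notebook and use them as planned.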